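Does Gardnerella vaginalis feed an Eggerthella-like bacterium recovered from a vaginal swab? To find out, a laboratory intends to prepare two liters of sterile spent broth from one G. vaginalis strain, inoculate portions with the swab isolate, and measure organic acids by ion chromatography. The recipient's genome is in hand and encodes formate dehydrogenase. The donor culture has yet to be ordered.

Let B be the formate in fresh broth, P the donor's net production and U the recipient's net uptake. Mock-inoculated spent broth contains B + P, while inoculated spent broth contains B + P − U. Their difference gives U, which cannot exceed B + P. If B is small and P is zero, even an avid consumer appears inactive.

Ordering the type strain by habit creates this condition. ATCC 14018 carries a premature stop codon in the gene for pyruvate formate-lyase, the probable but unproven reason it releases no detectable formate. UPII 315-A shares the formate secretion of other Gardnerella.

It follows that P must be established first:

1. Compare pyruvate formate-lyase and its activating enzyme across the species, and select a correctly identified strain with intact reading frames. Start with UPII 315-A, reserving type status for ties.
2. Measure P as culture formate minus B, using three anaerobic cultures at about 48 hours.
3. Prepare the two liters only if P is clearly positive.
4. Measure U and pH after about five days with the recipient.

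Because P belongs to one strain, a species-wide yield requires further isolates.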